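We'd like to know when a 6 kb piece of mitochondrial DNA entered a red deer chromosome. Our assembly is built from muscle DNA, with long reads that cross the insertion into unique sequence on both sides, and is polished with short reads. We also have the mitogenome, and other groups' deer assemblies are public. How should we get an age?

The usual fear is that a mitochondrial fragment was joined to the chromosome by mistake, but your spanning reads dispose of that.

They leave open how the bases in between were decided. When a single-copy sequence is corrected with reads from a pool rich in something similar, it may be "corrected" into that other sequence. Muscle supplies plenty of mitochondrial reads, so your insertion could have lost real differences and would then seem too recent.

This is probably why an old insertion in pigs can be assembled in the right place at 98% identity instead of about 90%, and appear some five times too young. For deer it is a suspicion, which you should test before calculating anything.

Use the flanks to retrieve the locus from independent red deer assemblies and those of relatives. Align each copy to the same mitogenome and compare the percentages, since finding the insertion there says nothing about your copy's accuracy. If yours is several points higher, or no other copy exists, rebuild it from your raw spanning reads alone. Calculate the age from the corroborated sequence, leaving out the control region, and report a range.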